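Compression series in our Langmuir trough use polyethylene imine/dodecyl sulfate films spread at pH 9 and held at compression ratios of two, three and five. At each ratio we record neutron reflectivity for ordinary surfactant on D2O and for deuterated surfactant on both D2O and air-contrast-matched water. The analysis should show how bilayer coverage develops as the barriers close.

Treat each ratio as follows.

1. Model deuterated surfactant on D2O initially as a monolayer with bound polymer only. Even if the other contrasts agree on nearly half coverage, this composition may show none.
2. Sweep simulated coverage from zero past the expected value in all contrasts. Remove the lower polymer whenever you remove the bilayer, because against D2O it can have over ten times the contrast of deuterated bilayer.
3. Link chains, headgroups, bound polymer and extended-layer thicknesses across curves. Require one headgroup per chain, since they belong to one molecule.
4. Unlink the bilayer and lower polymer volume fractions, with lower bounds of zero. Do this before adjusting bound polymer to rescue one curve, or the error will spread to all three.
5. Restore the links unless the fit clearly improves, to avoid interpreting noise.
6. Label any differing coverages by isotopic composition, describing zeros as no extended structures resolved. The cause is unproven, so use replicate films and ellipsometry on each composition to check for spreading variability or misassigned polymer.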